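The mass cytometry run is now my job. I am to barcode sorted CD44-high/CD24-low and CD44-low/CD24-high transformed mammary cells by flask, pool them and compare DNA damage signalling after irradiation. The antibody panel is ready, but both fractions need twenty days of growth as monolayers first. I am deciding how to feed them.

My barcodes only identify flasks, so each flask must remain one population. Serum-free mammosphere medium tempts me, but attached stem-like cells would yield epithelial CD44-low/CD24-high offspring within a fortnight, and I would lose the non-stem culture.

I will keep both monolayers in DMEM:F12 (1:1) with 10% serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone, where their phenotypes can last roughly a month. Not every lab finds this, so I will verify markers, morphology and viability weekly and before irradiating.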